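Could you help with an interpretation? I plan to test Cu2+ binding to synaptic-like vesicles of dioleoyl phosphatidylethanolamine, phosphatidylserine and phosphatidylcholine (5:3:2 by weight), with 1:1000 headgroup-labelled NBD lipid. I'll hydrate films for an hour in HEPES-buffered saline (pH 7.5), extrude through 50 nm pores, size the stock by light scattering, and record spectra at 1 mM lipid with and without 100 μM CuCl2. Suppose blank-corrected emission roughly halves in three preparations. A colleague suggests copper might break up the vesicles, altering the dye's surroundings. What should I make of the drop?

It helps to follow a vesicle through the experiment. Its dioleoyl lipids are fluid throughout hydration and extrusion, and although the phosphatidylethanolamine favours curved structures, the other half of the lipid stabilises the bilayer. While it waits in buffer, its negative charge keeps its neighbours away. When copper arrives, the ions bind rapidly to the amine and carboxylate groups of phosphatidylserine, with some contribution from phosphatidylethanolamine. That puts an effective short-range quencher right beside the NBD headgroups.

Would the vesicle survive this? You have one copper per ten lipids, against roughly 300 μM phosphatidylserine, about half of it facing outwards. That is enough to occupy much of the surface and perhaps encourage some adhesion, but copper is no detergent, and the lipids have essentially no solubility in water. Even if some vesicles leaked or fused, the dye would remain anchored at a lipid-water interface. Halving its emission by structural change alone would require wholesale reorganisation or loss of about half the lipid from the beam, which is unlikely at this dose and should show up as cloudiness or sediment. Your stock sizing doesn't cover this stage, so repeating it after copper addition would answer your colleague directly.

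Copper remaining in solution is also a poor explanation. At 100 μM it absorbs negligibly at NBD's wavelengths, and collisions during a fluorescence lifetime of a few nanoseconds would quench roughly 1% at most. The copper has to be concentrated near the dye to do what you describe.

I would read the drop as Cu2+ binding to the membrane and quenching nearby NBD, with the vesicles most likely intact. It doesn't mean that half the sites are occupied, since roughly half the dye faces inwards and your result could represent strong quenching of the outer leaflet. A copper titration would give you an apparent affinity.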